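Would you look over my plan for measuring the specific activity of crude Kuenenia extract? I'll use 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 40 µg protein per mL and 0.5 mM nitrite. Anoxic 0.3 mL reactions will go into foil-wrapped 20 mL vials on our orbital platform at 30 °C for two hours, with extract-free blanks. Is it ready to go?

You have two measures aimed at the same goal, getting a gaseous product out of solution. It is easy to accept such a pair as a package, but each needs its own evidence. Once the first has done the job, the second may contribute little except its side effects.

The large vial has that evidence, since more headspace raises activity, probably by removing NO. The orbital platform has evidence against it, as shaking reduces activity in Kuenenia assays. That finding is narrowly based and unexplained, but it means your extract is likely to look weaker than it is. Your blanks won't warn you, because they have no enzyme activity to lose.

Move the vials to a stationary rack and keep everything else. Your liquid is only about a millimeter deep, so NO should get out within minutes unaided. Take several time points across the two hours, expect around 100 µM consumption per hour, and confirm that the decline is linear. Go back to the platform only if shaken replicates beat standing ones, each corrected with its own blanks.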